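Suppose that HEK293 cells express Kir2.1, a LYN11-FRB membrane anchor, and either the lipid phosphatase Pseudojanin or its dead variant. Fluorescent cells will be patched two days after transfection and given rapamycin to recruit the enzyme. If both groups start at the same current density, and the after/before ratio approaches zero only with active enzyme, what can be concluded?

A ratio treats its denominator as undisturbed, which is unsafe if a tool acts before it is triggered. Pseudojanin is always active, and with its anchor can remove most KCNQ1/KCNE1 current before recruitment. That finding varies among laboratories, so each system needs a comparison with dead enzyme.

To mislead in this way, however, the early activity must lower the starting current. Here the comparison is already included, and the densities match, as expected for Kir2.1. The ratio therefore describes the full current.

Compare the ratios with those of dead controls at the same times, as usual, and conclude that Kir2.1 requires the membrane phosphoinositides that Pseudojanin removes.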